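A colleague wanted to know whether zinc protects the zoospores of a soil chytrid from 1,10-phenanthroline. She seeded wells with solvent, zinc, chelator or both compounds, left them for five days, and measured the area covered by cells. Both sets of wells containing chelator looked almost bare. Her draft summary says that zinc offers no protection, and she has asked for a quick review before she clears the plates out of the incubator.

The conclusion is premature, so she should keep those plates. Zinc can keep spores alive without letting them grow, and arrested spores cover about as little area as dead ones. She should save today's measurements, give every well medium without chelator or added zinc, check that the spores remain, and image again about four days later. For each date, she should subtract coverage in the identically handled chelator-only wells from coverage in the combined wells. An advantage that appears only after the change means zinc preserved the ability to recover.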